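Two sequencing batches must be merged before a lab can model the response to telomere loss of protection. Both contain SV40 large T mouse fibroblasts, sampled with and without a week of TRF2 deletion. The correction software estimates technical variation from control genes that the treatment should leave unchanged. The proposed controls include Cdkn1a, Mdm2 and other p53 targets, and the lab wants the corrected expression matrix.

Target transcript counts reflect active p53, which depends on both damage signaling and restraint by large T. Sustained uncapping greatly increases the signaling while the p53 gene remains, so induction should be expected.

On a log scale, observed change = biological change + technical change. Control genes isolate the technical term only when the biological term is zero. Here it is probably positive, so correction would subtract real biology.

Therefore, drop these targets from the controls. Check Hallmark p53 enrichment within each uncorrected batch, choose demonstrably stable controls, and verify that any induction survives merging.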